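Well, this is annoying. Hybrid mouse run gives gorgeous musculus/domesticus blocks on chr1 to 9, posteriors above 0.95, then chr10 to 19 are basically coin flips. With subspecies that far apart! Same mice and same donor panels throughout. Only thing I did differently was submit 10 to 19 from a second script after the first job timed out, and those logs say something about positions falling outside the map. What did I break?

Most likely the second script is supplying the wrong genetic map, or reading it incorrectly. Positions outside the map can get meaningless genetic distances, so the model can no longer combine neighbouring SNPs into blocks. Your mice and donors are probably fine.

Diff the two scripts, then compare the chr9 and chr10 logs to see which map each actually loaded. For chr10, check the chromosome label and the first and last positions in both the map and the genotypes. That should separate these causes:

1. The map is for the wrong chromosome. Look for a hard-coded filename, an unset variable, or an array index running from 1 to 10 while the genotypes run from 10 to 19. Build both filenames from one chromosome variable.
2. The map has different units or formatting. If nearly every SNP falls outside it, suspect Mb versus bp, swapped columns, or "chr10" versus "10". Mouse chr10 should span roughly 130 Mb and 70 to 80 cM. Use the map set from the first job, which also avoids mixing cM and Morgans.
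3. The map is truncated or from another assembly. If warnings start partway along, regenerate the file, especially if the timed-out job was writing it. An mm10 versus mm39 mismatch needs fixing too, but would mostly give warnings near the ends and is unlikely to flatten whole chromosomes.

Once it's corrected, test on chr19, the shortest autosome. The warnings should largely disappear and the blocks return. If nothing stands out, run chr19 through the original script. Success implicates the second script's paths or settings, while failure points to the input files, in which case try a uniform map at 0.5 cM/Mb. That is also a reasonable stopgap for calling blocks, though less suitable for dating admixture.

Then rerun 10 to 19 into a fresh directory so stale files can't be reused, with one job per chromosome to avoid another timeout. You can keep 1 to 9, provided chr9 finished writing before the job died.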